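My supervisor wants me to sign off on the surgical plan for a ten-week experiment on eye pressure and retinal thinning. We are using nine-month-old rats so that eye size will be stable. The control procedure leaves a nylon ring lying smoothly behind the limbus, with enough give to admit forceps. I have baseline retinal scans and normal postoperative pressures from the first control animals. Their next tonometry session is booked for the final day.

Signing now would label these controls normotensive when many may soon be hypertensive, making pressure-related thinning look too small. A smoothly seated ring can double pressure in three to five weeks. Mature eyes, forceps clearance and normal early readings offer no assurance.

I will ask for very slack rings that visibly arch above the conjunctiva when fully knotted. The slack needed is uncertain, so every rat, including those already operated on, gets weekly tonometry. We will agree now to keep only shams reading under 20 mmHg at least 80% of the time.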